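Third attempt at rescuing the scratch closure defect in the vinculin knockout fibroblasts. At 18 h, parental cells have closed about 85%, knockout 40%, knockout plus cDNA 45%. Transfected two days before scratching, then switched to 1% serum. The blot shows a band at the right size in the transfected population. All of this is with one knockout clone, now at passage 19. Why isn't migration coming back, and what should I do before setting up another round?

Most likely, too few cells express vinculin. A blot can't show that fraction, and full rescue in about 10% of cells could give your 45%. Transient expression may also be fading by day three.

Before repeating, stain for vinculin and paxillin at assay time, alongside parental cells. If few are positive, make a lentiviral pool and sort for near-parental expression, since excess vinculin can slow migration. If most are positive but vinculin misses the adhesions, sequence the construct and check any tag.

If expression and localisation look right, suspect the clone, and test an early vial plus a second clone or fresh knockout pool.

Next round, include empty vector in both parental and knockout cells to reveal delivery toxicity, and scratch at matched confluence.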